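It would be easy to conclude that a little interferon gamma is toxic to mouse gut organoids, miniature tissues propagated by breaking them up. Add this immune signal straight after the breakage and fewer establish. Yet ninety minutes later the same dose is tolerated. Fresh injury changes the response, by an unknown route.

BeHAPe cells, a human line used to study sodium channels, also bear the marks of routine care. Fresh medium and vigorous pipetting raise bulges on their surfaces that frustrate recording electrodes, probably because of a stray mutation. Either way, the experimenter meets cells already changed by the preparation.

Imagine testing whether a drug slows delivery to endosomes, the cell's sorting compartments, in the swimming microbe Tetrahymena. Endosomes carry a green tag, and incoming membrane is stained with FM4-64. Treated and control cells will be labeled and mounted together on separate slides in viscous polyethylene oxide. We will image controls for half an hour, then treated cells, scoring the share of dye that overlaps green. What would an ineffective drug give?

One group waits longer under artificial conditions, and whatever living cells do in response will be charged to the treatment. Here the slide does the disturbing, as breakage and pipetting did above. Immobilized Tetrahymena can develop apparent multivesicular phagosomes, large sacs containing smaller ones, possibly from stress. They accumulate FM4-64 and grow more frequent with time, especially in this polymer. If they lack the green tag, a useless drug could seem to block delivery. If they carry it, the error could reverse.

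Unlike organoids, these cells should not be left to recover, because the disturbance lasts as long as the mount. Make fresh slides often, and image both groups early, at matching times after labeling and mounting. With green hidden, look through each cell in the dye channel, and photograph and score only those with few or no such sacs, reporting how many each group loses.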